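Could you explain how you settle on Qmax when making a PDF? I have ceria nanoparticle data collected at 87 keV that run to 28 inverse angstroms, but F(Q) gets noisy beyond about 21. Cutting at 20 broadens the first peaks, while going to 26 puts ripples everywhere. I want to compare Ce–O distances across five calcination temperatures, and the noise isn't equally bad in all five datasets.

I'd use one Qmax for all five, set by the noisiest dataset, so start at about 21 inverse angstroms. Broadening from a lower cutoff costs little here, whereas different cutoffs can mimic structural trends.

- Transform each at 20, 21, 22 and 24. Real peaks stay put while ripples move, and your Ce–O trend should survive every choice.
- End near a zero crossing of F(Q), and keep the other reduction settings consistent.
- Fit the distances with Qmax included in the model, because ripples from the strong Ce–Ce peak can shift the weak Ce–O peak near 2.34 Å.

If ripples remain troublesome, check the background subtraction, then try a Lorch function on all five, accepting broader peaks. Treat shifts smaller than the variation with Qmax as unresolved.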